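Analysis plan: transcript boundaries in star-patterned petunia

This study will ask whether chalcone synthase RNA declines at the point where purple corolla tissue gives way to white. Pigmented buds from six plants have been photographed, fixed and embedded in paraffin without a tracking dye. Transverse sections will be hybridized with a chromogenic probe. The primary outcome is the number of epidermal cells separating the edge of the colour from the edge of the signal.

Wherever possible, the colour edge will be read from each section before dewaxing. Whole-bud photographs locate it poorly because the tissue curves and shrinks. In snapdragon, pigment can persist in wax and is lost during dewaxing and subsequent processing. That evidence is qualitative and may not extend to petunia, so we will first inspect unstained trial sections for coloured epidermis, clear white regions and agreement with adjacent sections and fresh tissue.

If they pass, every section will be photographed in wax under brightfield at fixed exposure and white balance, with its orientation logged. No slide will be dewaxed until its images are approved. After hybridization, the same fields will be photographed and registered on anatomical features.

The two edges will be scored independently and offsets summarized per flower. Landmarks withheld from registration will give the error below which offsets count as unresolved. Sense controls will test for residual pigment, and interpretation will allow for pigment outlasting RNA. If trial sections fail, we will map from veins in the fresh photographs and report coarser positions.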